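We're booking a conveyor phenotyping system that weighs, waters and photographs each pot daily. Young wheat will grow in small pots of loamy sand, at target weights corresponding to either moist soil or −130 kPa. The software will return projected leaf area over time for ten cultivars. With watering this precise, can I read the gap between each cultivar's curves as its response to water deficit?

That gap includes everything that changes as the soil dries, however accurately the robot waters. At your dry setting, loamy sand can be around three times as resistant to penetration. Wheat facing comparable resistance makes shorter leaves and fewer tillers even when fully supplied with water and nitrate. Neither the balance nor the camera measures soil strength.

Put spare planted pots on the conveyor, packed like the others. Once the plants have brought them to their target weights, probe the root zone in both treatments with a 2 mm, 30° cone penetrometer, going 50 mm down in an 8 cm tall pot. If both read low and alike, hardening is unlikely to confuse the comparison. If the dry pots are clearly harder, you have two stresses together. Hardening might explain much of the lost area, but its contribution is unresolved, and probing won't settle it.

Program equal nutrient deliveries and matched drying rates as well. Then label the curves "response to soil drying" and print both resistance and matric potential in the legend.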